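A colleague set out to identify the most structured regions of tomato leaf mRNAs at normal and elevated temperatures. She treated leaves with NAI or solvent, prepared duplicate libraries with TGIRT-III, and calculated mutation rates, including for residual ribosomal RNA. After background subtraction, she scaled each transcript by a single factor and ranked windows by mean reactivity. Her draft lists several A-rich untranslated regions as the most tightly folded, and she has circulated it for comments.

The detail that matters is that the quiet regions are A-rich and were measured with NAI and TGIRT-III. Adenine responds strongly in many SHAPE protocols, but with this combination it can show the smallest rise in mutation rate. A shared scale factor would pass that deficit into her ranking as apparent structure. Support for the effect is limited and its size is not established, so she should check it as follows.

1. Return to the raw rates and keep positions with at least 1,000 reads in both treated and solvent libraries. Calculate each increase as treated minus control.

2. Plot cumulative distributions of treated and control rates for every base at each temperature. Divide adenine's mean increase by that of the remaining bases, and confirm that the duplicates agree. Expect adenine to trail, without assuming an order for the others.

3. Compare the bases at accessible, unpaired positions in the known ribosomal structure. This is the decisive check, since pairing cannot explain weak adenines there.

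4. Ask whether adenine still distinguishes paired from unpaired ribosomal positions. If so, try normalizing each base separately. If not, leave adenines unconstrained during folding, because scaling them up would only enlarge noise. Neither fix is proven, so keep one only if it improves the match to the known structure.

5. Rank 50-nucleotide windows again, both with and without adenines. Averaging reduces random error but leaves composition bias intact. For the temperature comparison, take log2 ratios of reactivity at matching positions with positive values, and smooth them over 10 nucleotides.

Regions that remain quiet at C, G and U can stay on her list as candidates for stable structure. Those that rank highly only when adenines are counted should not be described as tightly folded on this evidence.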